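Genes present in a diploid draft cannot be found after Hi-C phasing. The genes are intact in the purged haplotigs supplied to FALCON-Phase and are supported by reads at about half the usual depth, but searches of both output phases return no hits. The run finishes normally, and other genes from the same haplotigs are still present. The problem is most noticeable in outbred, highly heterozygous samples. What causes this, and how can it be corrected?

The likeliest cause is that the haplotigs are being trimmed during placement and mincing. FALCON-Phase aligns each haplotig to its primary contig to define a phase block, and by default keeps only the aligned span, so unaligned ends are left out of both phases. Divergent ends, terminal insertions and rearrangements align poorly, so heterozygous samples tend to lose most. Half depth fits genes carried on one haplotype, with no copy in the primary to replace them.

To confirm this, compare the genes' haplotig coordinates with the placement intervals, then search the minced FASTA. Genes outside those intervals and absent after mincing point to trimming. If they survive mincing, check the final output step for omitted blocks. Whole haplotigs can also be filtered out, but the surviving neighbors argue against that.

Edit the script that converts alignments into placements so that every placed haplotig starts at zero and ends at its full length, still using the alignment to locate it on the primary. More permissive alignment cannot rescue ends with no counterpart there. Split haplotigs at rearrangements, check for overlapping blocks, and rerun from placement onward, including Hi-C mapping. Verify recovery with gene searches and Merqury completeness before and after phasing, since BUSCO can miss this loss. Retained ends may still be misplaced or misphased, so check important ones with spanning reads.

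If the segments cannot be placed confidently, retain them as unphased alternate contigs and annotate them too. When new sequencing is possible, HiFi reads with hifiasm in Hi-C mode avoid this placement step.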